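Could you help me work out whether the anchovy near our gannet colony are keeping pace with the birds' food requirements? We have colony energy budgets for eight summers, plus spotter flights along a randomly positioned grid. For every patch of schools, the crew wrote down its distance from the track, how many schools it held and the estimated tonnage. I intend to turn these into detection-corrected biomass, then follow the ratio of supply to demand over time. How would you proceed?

Your ratio depends on whether that correction is warranted. Crews may split nearby patches and combine remote ones, which imitates missed sightings and inflates the corrected food supply.

Start by graphing summed schools and summed tonnage in equal distance intervals, overall and by summer, bootstrapping transects for uncertainty. If both stay flat to distance w, skip the detection curve and use strip density: tonnage within w divided by (2w × track length). If they decline, shrink w or model detection of individual schools. Then divide by demand, interpreting only relative changes, because deep anchovy remain uncounted.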